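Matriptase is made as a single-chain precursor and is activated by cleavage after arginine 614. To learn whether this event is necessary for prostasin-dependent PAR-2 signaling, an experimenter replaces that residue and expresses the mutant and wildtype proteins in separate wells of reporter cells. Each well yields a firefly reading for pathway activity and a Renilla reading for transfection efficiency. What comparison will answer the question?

The usual approach is to add soluble prostasin, but this can leave a functional mutant at background. To see why, write the approximate reading as:

firefly/Renilla = B(p) × G(m, p)

B is the background under prostasin condition p, and G is the gain from matriptase variant m. Dividing by matched no-matriptase wells removes B. However, G still depends on both partners, so a wildtype response cannot validate the stimulus for a mutant, even at equal expression.

For uncleavable R614Q, G is near one with soluble prostasin but near the wildtype value with coexpressed, anchored prostasin. Signaling in that setting means cleavage is dispensable, so the test must include it.

It follows that you should cotransfect 100 ng each of active full-length prostasin, matriptase, HAI-1 and PAR-2 plasmids per well of a 24-well plate, together with the reporters, and compare G across variants. Substituting S805A matriptase, S238A prostasin or empty vector should bring G near one.

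The weakly active zymogen may need its partner in the same membrane. That remains unproven, since the formats also differ in dose and duration.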